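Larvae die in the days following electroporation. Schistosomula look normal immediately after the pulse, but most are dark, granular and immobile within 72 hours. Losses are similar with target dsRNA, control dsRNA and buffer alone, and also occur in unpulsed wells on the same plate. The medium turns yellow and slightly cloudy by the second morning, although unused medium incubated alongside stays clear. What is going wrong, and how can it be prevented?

This is almost certainly microbial contamination, probably bacteria arriving with the cercariae. Deaths in unpulsed wells clear the electroporation, and the clean unused medium points to the larvae or their handling.

1. Examine cloudy medium at 400× for bacteria or budding yeast, then discard affected plates.
2. Rinse the snails, shed in clean water and sieve out faeces.
3. Remove tails on sterile Percoll, then wash the larvae three or four times in a hood.
4. Use fresh penicillin (100 to 200 U/ml) and streptomycin (100 to 200 µg/ml) in washes and cultures, adding amphotericin B (0.25 µg/ml) for yeast.

If it recurs, incubate samples of each solution and the final larval wash in antibiotic-free medium to locate the source, and try gentamicin at 50 µg/ml. Resume RNAi once unpulsed larvae stay healthy for 72 hours.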